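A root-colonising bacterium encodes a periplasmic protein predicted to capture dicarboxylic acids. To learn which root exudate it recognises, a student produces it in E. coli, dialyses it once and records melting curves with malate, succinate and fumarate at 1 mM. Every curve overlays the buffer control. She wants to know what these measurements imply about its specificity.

Each shift is a difference from a control assumed to be empty. Yet this protein folded among host dicarboxylates, so the control may already contain ligand.

Would dialysis have removed it? With empty protein P, KD = [P][L]/[PL]. Only free ligand crosses the membrane, and its share is

f = [L]/([L] + [PL]) = KD/(KD + [P]).

Taking KD = 0.05 µM and [P] = 10 µM gives roughly 200-fold slower removal, and it slows further as sites empty.

Hence she should dialyse against four fresh, briskly agitated baths, then repeat the same acids at 1–2 mM with 20–40 µM protein. Failing that, she should unfold in 6 M guanidine hydrochloride, refold by two dialyses, filter, verify cooperative melting and retest. Shifts from about 2 °C merit calorimetry.

The same equilibrium model predicts some stabilisation even without stripping, and here it should not be trusted: an absent shift can become about 10 °C after dialysis. Examples are few and the mechanism is inferred, though mass spectrometry can check occupancy. Until she retests, her curves imply little.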